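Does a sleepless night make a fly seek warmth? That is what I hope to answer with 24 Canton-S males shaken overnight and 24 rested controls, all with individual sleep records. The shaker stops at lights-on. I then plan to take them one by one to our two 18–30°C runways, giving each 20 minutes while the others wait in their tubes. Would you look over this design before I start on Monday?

Give each male three minutes and take one temperature reading where he sits. Lone flies have settled by then, so 20 minutes buys little. It also creates an eight-hour queue, during which baseline preference rises and deprived flies catch up on sleep. About two hours of recovery can erase the warm shift, which is only around 1–2°C.

Equilibrate both runways for ten minutes. Alternate deprived and rested males on each, rechecking the gradient after every retrieval. At three minutes plus two for handling, each runway takes 120 ÷ 5 = 24 flies, so all 48 fit into two hours.

Keep that window fixed across replicates. Mid-afternoon is generally convenient, but for an overnight treatment, start at lights-on so that they do not recover first. Stagger removal from the shaker so every male has the same brief delay before testing.

Since the timing evidence is limited, first try 3, 10 and 20 minutes on about a dozen spare flies each. Extend trials only if the drift matters against a 1–2°C effect.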